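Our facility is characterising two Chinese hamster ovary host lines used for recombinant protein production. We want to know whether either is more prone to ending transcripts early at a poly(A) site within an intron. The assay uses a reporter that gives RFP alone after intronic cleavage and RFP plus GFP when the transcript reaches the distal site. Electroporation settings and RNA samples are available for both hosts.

The hosts will be compared after genomic integration of the reporter. Reading freshly electroporated plasmid would be faster, but could make distinct hosts appear equivalent, even if the reporter responded normally to a cleavage inhibitor.

1. We will clone the doxycycline-inducible reporter, and a control lacking the intronic site, into piggyBac vectors carrying rtTA and a selectable marker.
2. Each host will receive each construct with transposase in three independent electroporations. Pools will remain polyclonal to average over insertion sites.
3. Selection will last about two weeks. Measurement will wait until a parallel unselected culture without transposase shows no inducible fluorescence.
4. Hosts will be induced together and read at about 48 hours, subject to a 24–72 hour pilot confirming a stable ratio.
5. Each pool's median log2(RFP/GFP) among RFP-positive cells, minus its host's control, will measure early cleavage.

The evidence for integration is narrow, its mechanism is untested, and it may not carry over to these hosts. We will therefore check the ranking against endogenous intronic poly(A) usage by 3′-end sequencing of the stored RNA.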